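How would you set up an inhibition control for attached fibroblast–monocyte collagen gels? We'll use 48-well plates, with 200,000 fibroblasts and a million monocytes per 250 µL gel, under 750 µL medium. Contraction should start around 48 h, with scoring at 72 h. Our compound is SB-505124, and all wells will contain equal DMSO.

Best answer: People often fret about the solvent, but equal DMSO throughout keeps it from explaining a difference between wells.

A more interesting issue is the long wait between setup and response. When a process unfolds in stages, treating at the beginning can give a false negative, provided that the drug is one that works only when introduced later. Tofacitinib, a JAK inhibitor, does this in your kind of gel. For unknown reasons, it fails at 0 h but largely blocks contraction when added at 24 h.

Your compound, however, inhibits the TGF-β receptor, and its effective time in these cultures is the beginning. It reduces contraction when given at 0 h and fails when held back for a day, so ordinary dosing at setup is right.

Let the gels set for 1 h at 37°C, then add the medium with enough SB-505124 to give 5 µM across the whole 1 mL, gel included. Leave them attached, and compare their areas with vehicle at 72 h.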